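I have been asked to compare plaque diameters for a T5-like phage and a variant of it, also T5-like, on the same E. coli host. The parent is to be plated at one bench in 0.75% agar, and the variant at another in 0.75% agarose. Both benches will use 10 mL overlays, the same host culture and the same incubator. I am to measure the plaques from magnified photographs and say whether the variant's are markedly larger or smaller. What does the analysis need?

A hasty result could credit the variant with a size difference that really belongs to the gel. That happens in soft overlays: at 0.2-0.3%, a T5-like phage makes plaques no more than half as wide in agarose as in agar. Unequal percentages would mislead me too, since a more concentrated gel slows diffusion and keeps plaques small.

Here, though, both overlays are at 0.75%. At that concentration agar and agarose give this kind of phage similarly small plaques, so the choice between them will not create a marked difference. Host, layer volume and incubation also match. I can expect small plaques at both benches, which the magnified photographs allow for.

I will calibrate each image against a scale, measure isolated plaques without favoring the big ones, and compare mean diameters across replicate plates. I will list both recipes with the measurements, since the diameters apply to those conditions. The plating can go ahead as planned, and I will compare the sizes directly, with no correction for gelling agent.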